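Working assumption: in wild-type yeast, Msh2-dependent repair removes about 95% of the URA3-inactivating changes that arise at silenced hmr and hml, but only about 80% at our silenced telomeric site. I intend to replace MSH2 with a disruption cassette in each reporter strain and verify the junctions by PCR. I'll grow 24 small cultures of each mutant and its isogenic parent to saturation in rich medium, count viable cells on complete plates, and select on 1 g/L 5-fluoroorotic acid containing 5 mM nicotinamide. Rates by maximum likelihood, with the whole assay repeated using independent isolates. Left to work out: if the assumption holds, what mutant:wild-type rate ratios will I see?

I should see mutant:wild-type ratios of about 20 at hmr and hml, and about 5 at the telomere.

If inactivating changes arise at rate R and repair removes a fraction f, the parent mutates at R(1 − f) and the msh2 strain at R. The ratio is 1/(1 − f), giving 1/0.05 = 20 and 1/0.20 = 5. R cancels within each isogenic pair, so the sites need not share the same underlying rate.

Could deleting MSH2 open the chromatin and change R? To erase a fourfold contrast, it would have to derepress the reporter for a large share of divisions, and the open state would also need a very different error rate. Silencing is built by Sir proteins recruited through silencers and telomere-bound Rap1, and Msh2 is not a core part of that machinery. Occasional lapses would barely move a rate averaged over the whole culture. Even if 5% of divisions occurred in an open state with half or double the rate, the ratio would shift by 5% at most. Nicotinamide also derepresses URA3 on the selection plates in both genotypes, so scoring does not depend on how well each silences.

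With 24 cultures, I should expect each ratio to be uncertain by some tens of percent, which is ample precision to separate 20 from 5. I will report confidence intervals for each isolate and convert back using f = 1 − 1/ratio.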